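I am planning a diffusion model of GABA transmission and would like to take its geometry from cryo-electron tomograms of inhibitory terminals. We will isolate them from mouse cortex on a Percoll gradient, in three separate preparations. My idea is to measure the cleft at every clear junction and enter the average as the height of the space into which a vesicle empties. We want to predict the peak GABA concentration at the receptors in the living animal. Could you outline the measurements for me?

Isolated terminals can carry either a sealed postsynaptic compartment or just an open patch of postsynaptic membrane, and the two need not have the same cleft width. In likely excitatory terminals from adult rat hippocampus, isolated in low-salt sucrose with EDTA and without protease inhibitor, dithiothreitol or a gradient, open clefts are about 40 nm wide. That is roughly 30% above intact synapses in newborn-rat cultures, while sealed terminals are near the cultured value. Your species, synapse type and purification all differ, so this is a reason to check your material and gives you no correction factor.

1. Before measuring, follow each postsynaptic membrane through the tomogram and record whether it encloses a compartment or ends freely. Set aside any you cannot judge.
2. Collect about ten of each class from each preparation, all in one buffer. Allow extra imaging time, since sealed terminals may be scarce.
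3. Measure between fixed landmarks, such as the centers of the two membranes. For the model, subtract half of each membrane's thickness to get the fluid gap.
4. Within each preparation, subtract the sealed mean from the open mean. If open clefts are repeatedly several nanometers wider, keep them out of the model. If the classes agree, do not assume any excess.
5. Measure intact inhibitory synapses the same way, matching your tissue and age as closely as possible. Isolation could shift both classes together, which step 4 would miss.

A single average would depend on your mix of terminals whenever the classes differ. That matters here because, for a given amount of GABA spread over a given area, concentration varies inversely with cleft height.

Enter the sealed width if it matches the intact synapses, and otherwise build the model on the intact width.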